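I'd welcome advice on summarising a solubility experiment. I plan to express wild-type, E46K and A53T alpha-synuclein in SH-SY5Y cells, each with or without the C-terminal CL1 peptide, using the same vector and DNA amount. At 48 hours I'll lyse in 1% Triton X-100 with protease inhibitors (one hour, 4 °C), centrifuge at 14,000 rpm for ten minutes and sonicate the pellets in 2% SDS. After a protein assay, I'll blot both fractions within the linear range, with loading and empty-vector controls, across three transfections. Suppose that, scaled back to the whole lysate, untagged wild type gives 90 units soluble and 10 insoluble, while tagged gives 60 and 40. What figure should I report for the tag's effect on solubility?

Let's follow the protein from synthesis to the blot. CL1 is a hydrophobic degron, so before we lyse anything, it could send soluble synuclein to the proteasome. That would raise the insoluble percentage without creating any more insoluble protein. For degradation alone to give 40%, though, we would need the pellet to stay at 10 units while the soluble pool fell to 15. We actually have 60 and 40, with both constructs totalling 100. Provided those units share a scale, the insoluble amount has itself risen, so selective loss cannot explain the result.

Next we lyse and spin. The pellet collects large aggregates along with nuclei, cytoskeleton and some trapped supernatant, while small oligomers stay in solution. Carryover might account for part of the untagged 10 units, but we would need about a third of the tagged supernatant left behind to explain 40. That is implausible with matched handling. The pellet does tell us only about Triton insolubility, without establishing that the protein forms fibrils.

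Then we sonicate in SDS and blot. Some aggregate could remain undissolved or stick in the well, and synuclein monomer can wash off membranes, perhaps differently when tagged. Calculating each construct's pellet share largely cancels a detection difference common to its two fractions. Missed aggregate would most likely make us understate the effect. We have already scaled back to the whole lysate, so the pellet is not overrepresented by loading equal protein.

We should report that CL1 raised the Triton-insoluble share of wild-type alpha-synuclein from 10% to 40%, an increase of 30 percentage points, with the recovered total unchanged. Equivalently, the soluble share fell from 90% to 60%. We can call that a fourfold rise in the insoluble share, although the ratio is more sensitive to the small baseline. E46K and A53T should each be compared with their own untagged version in the same way.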